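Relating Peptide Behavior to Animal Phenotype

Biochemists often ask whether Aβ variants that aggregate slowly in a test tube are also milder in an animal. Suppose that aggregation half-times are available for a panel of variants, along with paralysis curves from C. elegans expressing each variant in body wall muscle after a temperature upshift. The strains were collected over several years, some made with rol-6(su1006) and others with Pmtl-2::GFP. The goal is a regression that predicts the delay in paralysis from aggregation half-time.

Before fitting anything, express each strain's paralysis time relative to a reference with the same marker. Although Rollers move abnormally from the outset, they paralyze later than GFP-marked animals with the same construct. Pooling raw times can thus create a correlation if the slowly aggregating variants happen to be in Rollers, or erase one if they are in GFP strains.

Run each variant alongside a wild-type Aβ strain that shares its marker and temperature-sensitive smg-1 background. Determine T50, the time at which half the animals are paralyzed, and calculate ΔT50 = T50(variant) − T50(matched reference) within the run. Average over at least three runs, and regress ΔT50 on aggregation half-time, inspecting each marker group separately before combining them. Check total Aβ by immunoblot as well, because low expression also postpones paralysis.

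Strains assayed without a matched reference must be assayed again. No general conversion between markers exists, since the Roller delay is unexplained and documented in only a few strains. Running the two references together shows its size for that pair alone.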